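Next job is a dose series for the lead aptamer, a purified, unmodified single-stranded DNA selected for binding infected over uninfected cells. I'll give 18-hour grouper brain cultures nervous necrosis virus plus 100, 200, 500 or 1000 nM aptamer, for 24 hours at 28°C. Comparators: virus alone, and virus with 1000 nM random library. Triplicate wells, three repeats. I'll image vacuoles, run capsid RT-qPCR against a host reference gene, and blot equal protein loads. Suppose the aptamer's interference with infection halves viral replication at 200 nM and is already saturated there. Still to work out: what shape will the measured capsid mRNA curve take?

The obvious expectation is a drop followed by a plateau. With virus alone set to 1, capsid mRNA should be about 0.5 at 200 nM and stay there at 500 and 1000 nM.

That shape could be distorted if the highest DNA doses harmed the cells or carried over into the RT-qPCR, producing a further apparent fall. However, 1 µM of short, unmodified DNA is generally well tolerated, and most is removed with the medium and during RNA extraction. The host reference corrects for differences in cell number, and the 1000 nM library would reveal any general effect of DNA. A halving is only about one PCR cycle, but triplicate wells in three repeats should resolve it, and I shouldn't read small wobbles among the top doses as a trend.

The expectation therefore holds. The library should stay near 1, the 100 nM point should lie somewhere from 0.5 to 1, and the curve should be flat at about half the virus-only level from 200 nM onward.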